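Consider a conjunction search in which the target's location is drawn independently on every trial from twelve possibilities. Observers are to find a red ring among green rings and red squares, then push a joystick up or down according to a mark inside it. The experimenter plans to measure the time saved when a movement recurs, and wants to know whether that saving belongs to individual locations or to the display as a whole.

Adjacent trials cannot decide this question. In sparse colour pop-out with frequent location repeats, the most recent response helps almost exclusively at its own location, whereas older ones also help elsewhere. The delay might reflect location memories coarsening with age. Whether a randomised conjunction search behaves similarly has to be established from its own data.

Begin by choosing the smallest benefit that would matter. At each lag, select trials whose target location differs from the earlier one, and subtract repeated-movement from switched-movement reaction time. Obtain two values per observer, one for lag 1 and one pooling lags 2 to 8, and calculate a group confidence interval for each.

If both intervals fall below the chosen benefit, retain a location-specific model. Otherwise, give each location a starting point in an accumulation model, and let every response produce a shift that decays over subsequent trials. Fit shifts that are local, uniform or diminishing with distance, leaving the other priming rules unchanged. Select the rule for the joystick data by comparing AIC.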